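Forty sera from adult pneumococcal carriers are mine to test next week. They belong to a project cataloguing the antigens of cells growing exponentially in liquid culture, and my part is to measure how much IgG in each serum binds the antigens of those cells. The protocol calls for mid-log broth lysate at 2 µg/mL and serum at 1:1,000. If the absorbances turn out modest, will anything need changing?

What would a modest absorbance be taken to mean? It would mislead if I used it to describe someone's overall response to carriage. Adult carriers generally react weakly with broth lysate and more strongly with an equal amount of biofilm lysate from a good biofilm-forming strain. For that broader question I'd need both coatings, with something like TIGR4 included, before accepting a weak result.

This project, though, asks only about the antigens of cells growing in broth. The lysate in the protocol is exactly the material we want to know about. Extra binding to biofilm lysate would not make the broth measurement wrong, and I have no reason to grow biofilms.

I'll harvest at an optical density of 0.3–0.5, lyse with detergent, measure protein and coat in PBS overnight at 4°C. One batch will serve all forty sera, with the usual blanks and controls. I'll head the results "IgG binding to mid-log broth lysate" so that their scope is clear. The protocol stays as written.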